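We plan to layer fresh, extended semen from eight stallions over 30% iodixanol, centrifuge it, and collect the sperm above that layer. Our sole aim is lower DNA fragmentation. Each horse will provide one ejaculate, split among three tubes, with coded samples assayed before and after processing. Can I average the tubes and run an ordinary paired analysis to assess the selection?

Best answer: Observer bias would be the common worry, but coding deals with it. More fundamentally, your analysis treats everything stopped by one barrier as a selected population, which fails if wanted and unwanted material stop together. Two bacteriophages of similar density can pass for a pure stock after banding for just that reason. With stallion semen, this happens over 40% iodixanol, which holds up dead and fragmented sperm along with the good ones.

Your barrier is 30%, however, and damaged sperm mostly sink through it while intact ones stay above. Collecting there lowers fragmentation. It doesn't improve morphology or progressive motility, but you are asking for neither. Go ahead with the single layer, average each horse's three tubes, and analyse the eight before-and-after pairs, with the stallion as your unit of replication.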